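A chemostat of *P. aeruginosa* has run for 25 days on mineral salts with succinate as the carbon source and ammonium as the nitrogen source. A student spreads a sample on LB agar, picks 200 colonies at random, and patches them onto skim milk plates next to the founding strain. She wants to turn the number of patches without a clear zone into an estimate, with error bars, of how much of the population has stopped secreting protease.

Let p be the fraction of cells unable to clear milk, mainly for lack of LasB. Each randomly picked colony is then halo-negative with probability p.

In a population evolved on casein, a count of cheaters would need a second term, giving p + h. Here h represents rpoS mutants that form halos but exploit other cells' aminopeptidase, and it is measured by failure to grow on N-acetyl-L-glutamate as the sole nitrogen source. That term exists only when growth depends on digesting protein outside the cell. Succinate and ammonium are taken up directly, so it has no place in this calculation, and the ordinary count answers her question.

Among n independent picks, the number k without halos is binomial, with mean np and variance np(1 − p). Dividing by n gives the estimate f = k/n and the standard error √[f(1 − f)/n]. With n = 200, the approximate 95% interval is f ± 1.96√[f(1 − f)/200]. A Wilson interval is better if either class is rare. She reports f as the protease-negative fraction.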